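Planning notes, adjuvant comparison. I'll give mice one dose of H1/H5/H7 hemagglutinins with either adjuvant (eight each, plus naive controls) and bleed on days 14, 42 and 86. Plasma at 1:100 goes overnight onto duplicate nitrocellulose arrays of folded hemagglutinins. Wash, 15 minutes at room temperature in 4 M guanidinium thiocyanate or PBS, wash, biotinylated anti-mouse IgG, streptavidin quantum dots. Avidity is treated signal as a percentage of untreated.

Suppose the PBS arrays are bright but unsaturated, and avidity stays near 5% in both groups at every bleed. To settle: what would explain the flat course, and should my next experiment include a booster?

Let's start with what the bright PBS arrays tell us: the mice made IgG that binds the printed hemagglutinins, and detection works. To read the treated arrays as avidity, we need a wash that removes weak binders while leaving strong binders and their targets intact.

Could the antibodies simply have failed to mature? One adjuvanted protein dose normally drives germinal centres for weeks, so we'd expect some improvement between days 14 and 86. Both adjuvants would have to fail in the same way, which is possible but unlikely.

Now let's look at the wash. Avidity assays commonly use roughly 1–3 M sodium or ammonium thiocyanate, or urea. In guanidinium thiocyanate both ions are strong denaturants, and 4 M is the concentration used to destroy proteins during RNA extraction. Fifteen minutes should unfold hemagglutinin and disrupt the bound IgG too. Even if the antigen stays on the nitrocellulose, its conformational epitopes disappear, and tight binders leave along with weak ones. That is easily enough to remove 95% of the signal, leaving background and a little resistant binding.

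We can check by treating an array with guanidinium before adding plasma, washing thoroughly, and probing as usual. Lost binding, especially of a conformation-specific monoclonal, would show antigen damage or loss, and a tag or total-protein stain would help distinguish them.

So the flat 5% is most likely the floor of an overly harsh assay, and it gives us no reason to add a booster, since boosted plasma would probably read the same. We should first titrate urea or sodium thiocyanate, choosing a condition that preserves antigen in the pretreatment control and gives intermediate antibody retention. Then we rerun saved plasma from all three bleeds and decide about boosting from those results.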